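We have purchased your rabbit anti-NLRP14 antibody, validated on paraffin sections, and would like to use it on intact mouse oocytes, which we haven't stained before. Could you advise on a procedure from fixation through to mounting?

We suggest starting with the procedure below, alongside a methanol-fixed group, because validation on paraffin sections does not guarantee performance in whole mounts. Allow 10 to 15 oocytes per condition, finish in one day and work at room temperature unless stated.

- Remove cumulus cells by pipetting, using hyaluronidase for ovulated eggs. Rinse in PBS with 0.1% PVA to prevent sticking. The zona can stay on.
- Fix in 4% PFA in PBS for 30 minutes, rinse, and permeabilize in 0.5% Triton X-100 for 30 minutes. For the comparison group, replace both steps with methanol at −20 °C for 10 minutes and rehydrate gradually.
- Block for an hour in PBS with 3% BSA, 0.1% Tween 20 and 5% serum from the secondary's host.
- Incubate for one hour in primary diluted in block, trying 1:100 and 1:300 in at least 100 µl in a humid chamber.
- Wash three times for 15 minutes in PBS with PVA and 0.1% Tween 20. If you must pause overnight, do so here, at 4 °C.
- Incubate for one hour in the dark with cross-adsorbed fluorescent anti-rabbit at 1:500. Wash as before, including 1 µg/ml DAPI in one wash.
- Move through increasing concentrations of non-hardening antifade to avoid collapse, and mount with a spacer about 120 µm thick.

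Take confocal images through the equator. Include no-primary controls, an ovary section as a positive control, and knockout oocytes if available.

NLRP14 is very abundant and associated with cytoplasmic lattices, so expect signal throughout the cytoplasm. Lattice proteins such as PADI6 and MATER can form a false rim after an overnight primary or overnight storage before staining, probably because incompletely fixed protein moves. This varies between labs and may not apply to NLRP14, so compare any longer incubation with the one-hour stain and your section before adopting it. For a persistent rim or weak signal, try heating PFA-fixed oocytes in your section retrieval buffer at about 90 °C for 10 minutes. Paraffin sections of oocytes pre-embedded in agarose are the fallback.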